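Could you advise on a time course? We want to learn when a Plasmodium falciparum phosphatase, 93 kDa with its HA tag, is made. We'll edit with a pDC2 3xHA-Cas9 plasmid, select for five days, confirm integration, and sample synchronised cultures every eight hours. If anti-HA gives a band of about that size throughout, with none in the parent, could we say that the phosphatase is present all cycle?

Your whole profile would depend on one position in the lane belonging to one protein. When two detectable species move alike, their signals add, and the one you weren't looking for goes unnoticed. People analysing lipid nanoparticles meet this when unpackaged plasmid migrates through a capillary with the particles, so that packaging appears complete.

Your cells have a second possible source of HA. Cas9 from these plasmids can still be expressed after such short selection, giving a band around 168 kDa and another around 95 kDa, probably a breakdown product. The smaller could fill in the times when your phosphatase is absent, so that a stage-specific protein seems continuous. Neither integration PCR nor the Cas9-free parent would reveal that, so you couldn't yet make the claim.

Settle identity before collecting the series. On a long gel, compare matched stages of your line, the parent, and a line expressing the same Cas9 but no other HA protein. Keep the membrane whole and make sure that this control shows the 168 kDa band. Follow only a band unique to your line. If you can't resolve one, switch to a phosphatase antibody or a verified Cas9-free clone.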